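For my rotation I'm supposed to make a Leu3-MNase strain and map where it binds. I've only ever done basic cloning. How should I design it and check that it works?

Tag LEU3 at its native C terminus, away from the DNA-binding domain, and map it by ChEC-seq. Amplify a 3xFLAG-MNase-kanMX cassette, such as pGZ108, with primers carrying 40 to 50 bases of homology, removing the stop codon and keeping the frame. Keep the whole linker, about 33 residues including the FLAG tag, because MNase may need that length to reach DNA. Transform using lithium acetate and recover overnight before G418 selection.

Keep two clones verified by junction PCR, sequencing and FLAG western. Check that LEU1 expression matches the parent, since Leu3's activation domain is C-terminal, and tag the N terminus if it drops. Growth without leucine only tests function in Leu+ backgrounds.

Permeabilise with 0.1% digitonin, add 2 mM calcium and sample from 0 to 10 minutes, looking for calcium-dependent smearing on a gel. Sequence early points, around 30 to 60 seconds, in triplicate alongside a nuclear free-MNase control. Expect peaks at LEU1, LEU4 and ILV2.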